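Shrunken filament spacings, and no collagen peaks at all: that is what X-ray scattering can show for muscle embedded in Technovit 9100 resin. The collagen signal loss is unexplained. Still, I take from it that an orderly signal can survive processing while badly misrepresenting the original specimen.

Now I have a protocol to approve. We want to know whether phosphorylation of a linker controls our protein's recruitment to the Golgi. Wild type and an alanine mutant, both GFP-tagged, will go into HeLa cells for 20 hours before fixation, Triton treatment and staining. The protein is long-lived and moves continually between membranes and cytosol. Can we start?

We too would be trusting a treated specimen to keep its original proportions, though treatment can spare one signal and remove another. Our staining procedure is the counterpart of embedding. Bound protein may persist like the filament peaks, while cytosolic signal fades like collagen's, although in our case the probable reason is simple extraction.

The mutant could thus lose most of its recruitment and still look normal, and I'd dismiss a real regulatory site. Adding a mutant that looks dispersed wouldn't validate this one. Nor could I trust dispersal itself, since processing can abolish true targeting. Other groups' experience is mixed, so I need to see both constructs with and without processing.

I'll approve it with live imaging as the deciding measurement. We'll keep expression near endogenous, mask the Golgi using a separate dye, and calculate the percentage of background-subtracted GFP inside it. I want 20–30 cells per construct over independent transfections, with free GFP showing how much overlapping cytosol contributes.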